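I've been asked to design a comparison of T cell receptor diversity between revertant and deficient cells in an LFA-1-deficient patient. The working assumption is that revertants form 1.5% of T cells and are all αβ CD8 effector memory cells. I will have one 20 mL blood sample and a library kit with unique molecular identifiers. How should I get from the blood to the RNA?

PCR bias is the standard objection to clonotype counts, and the molecular identifiers will let me correct for it. But they can't correct anything that happens before lysis, and with so rare a population I'll be tempted to multiply the cells first. Growth is an uneven amplifier too. It inflates the lineages that divide readily and hides those that don't.

Here the hidden lineages are likely to be exactly the ones I'm after. Although few patients have been described, LFA-1 revertant memory cells can fail to proliferate under PHA or CD3/CD28 stimulation that expands deficient cells perfectly well. After culture, my positive gate would be nearly empty, and stray deficient cells could supply much of its RNA. I might assign their receptors to the revertants.

So there will be no culture step, either before sorting, when revertants would virtually disappear, or afterwards, when I still couldn't count on them dividing. I'll sort LFA-1-positive and LFA-1-negative CD8 effector memory cells from fresh blood straight into lysis buffer. I'll collect equal numbers so that diversity is comparable, and make both libraries with a low-input protocol.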